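Bacteria that still grow on a nutrient after an evolved mutation is reversed seem never to have needed it. Yet if their preculture contained that nutrient, new compensating mutants have probably multiplied before the test began.

Equally misleading are sugar-deficient hamster cells that bind a probe as well as their parent does. The stock may have been overtaken by sugar-positive cells, of unexplained origin. Both tests unknowingly measure a population that changed during culture.

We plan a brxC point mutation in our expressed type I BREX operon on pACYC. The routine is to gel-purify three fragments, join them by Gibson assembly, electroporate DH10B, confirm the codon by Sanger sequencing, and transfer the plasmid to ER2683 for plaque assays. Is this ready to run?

The DH10B step amounts to a preculture, with its own chance to favour escapees. This operon is recovered from that strain carrying inactivating mutations, probably because the intact system is poorly tolerated. One Sanger read would miss distant damage, and our codon would be blamed for the lost defence. Amend the routine first.

1. Transform the assembly directly into ER2683, which maintains the active operon, and select on 25 µg/mL chloramphenicol.
2. Assemble the wild type in parallel.
3. Sequence the entire plasmid from several colonies of each.
4. If both show varied inactivating changes, change hosts before picking more.
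5. Store verified clones in the host that kept them intact.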